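One alteration can knock out several functions, while we remember only the one we meant to remove. I have met this twice in today's reading.

To count antibodies aimed at a hole in HIV's sugar shield, people close the hole by mutation and see how much neutralization disappears. The same mutation defeats antibodies against a nearby surface, so the hole is awarded their activity as well.

To ask whether a horse virus's Rev protein must cluster to export RNA, people use a mutant that clusters poorly. It is also misplaced within the cell. Adding a nuclear localization signal recovers some export of short RNAs without restoring clustering, showing that the requirement was overstated.

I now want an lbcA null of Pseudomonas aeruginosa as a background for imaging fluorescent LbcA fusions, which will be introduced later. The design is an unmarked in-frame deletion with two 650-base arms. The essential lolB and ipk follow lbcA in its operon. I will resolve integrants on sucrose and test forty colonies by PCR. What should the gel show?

What else am I removing? A coding region may double as a promoter or a stabilizer of RNA, and a correct reading frame preserves neither. LbcA matches the hole or the clustering, and downstream expression matches the nearby surface or Rev's location. Because my bystanders are essential, harming them would erase the mutants altogether, and I would overrate the cell's need for LbcA.

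So the gel may well show forty wild-type bands. In-frame deletion reportedly fails at this locus, whereas an aacC1 gentamicin replacement can be recovered only when transcribed with the operon. Its promoter might restore the accidental loss, much as the added signal does for Rev, although here that explanation is untested.

I will build the forward cassette allele instead, promoter included and terminator omitted, without touching lolB's translation start signals. Gentamicin goes into the counterselection plates, and I must verify loss of both vector and target, because single crossovers resist it too. The cassette stays, and before imaging I will compare lolB and ipk transcripts with the parent's.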